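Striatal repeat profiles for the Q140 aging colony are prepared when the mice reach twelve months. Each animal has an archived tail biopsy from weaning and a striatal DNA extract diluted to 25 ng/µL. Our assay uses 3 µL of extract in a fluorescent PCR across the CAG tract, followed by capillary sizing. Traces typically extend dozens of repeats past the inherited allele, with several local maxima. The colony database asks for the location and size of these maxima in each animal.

1. Set up at least three to five independent PCRs for every mouse, and size them separately. Despite roughly 10,000 genomes per tube, maxima wander and change height between reactions, perhaps because few templates amplify.
2. Check that number, which is not validated, with about eight PCRs on a few extracts. Increase it to (s/d)² if necessary, where s is the observed standard deviation and d is the standard error required. Reinject one product too, to isolate instrument scatter.
3. Read inherited length and peak width from the tail, since even uniform templates give a stutter cluster.
4. Normalize to total area and fit Gaussians covering about 98% of it. Match them across reactions with a tolerance well under their spacing, to avoid confusing neighbors.
5. Enter each peak's detection count and its mean position, height and area with standard deviations, so users can judge its reproducibility.
6. Flag peaks that recur poorly or average away. If few remain, enter the averaged distribution and expanded fraction.
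7. Spot-check with triple input, which should leave real peaks in place, and with known two-length mixtures, because long alleles are underrepresented.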